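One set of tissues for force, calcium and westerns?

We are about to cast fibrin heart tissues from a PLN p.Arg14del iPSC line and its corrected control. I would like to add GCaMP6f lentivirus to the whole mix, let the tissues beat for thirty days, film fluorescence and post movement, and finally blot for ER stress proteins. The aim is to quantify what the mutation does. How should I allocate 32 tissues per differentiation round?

Make four groups of eight: mutant and corrected, each with and without the virus. Repeat over independent rounds, adjusting the numbers once you know your scatter.

Leave half untransduced because a month of GCaMP6f partly treats this mutant. Its force rises and several ER and metabolic stress markers fall, probably because the sensor buffers Ca²⁺. Giving both lines the same virus does not cancel this, since the controls do not share the gain and may even weaken slightly. Your single set would make the mutation look too mild.

Film post deflection on one rig, keeping tissue age, pacing rate and external Ca²⁺ the same. In the untransduced groups, divide mean mutant force by mean corrected force and subtract that from one. This is your deficit, and something near a half would be unsurprising. Lyse those same tissues for the westerns.

Get your transients from the other two groups, stating that they apply to tissue expressing GCaMP6f. So split each cell suspension before you add any virus.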